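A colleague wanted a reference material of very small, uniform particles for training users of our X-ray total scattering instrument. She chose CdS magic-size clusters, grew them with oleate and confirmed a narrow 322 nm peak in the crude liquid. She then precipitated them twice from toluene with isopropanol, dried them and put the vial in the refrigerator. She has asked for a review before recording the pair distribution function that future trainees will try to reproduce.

Her only spectrum predates the workup, so it cannot vouch for what is in the vial. Purifying oleate-capped clusters sometimes creates conventional quantum dots, which would build correlations from bigger particles into her reference curve.

I recommend making the reference from cadmium phenylacetate at the outset, since those clusters tolerate isolation better. Nobody has established why, and experience elsewhere is uneven, so she should rehearse on an aliquot. Through each wash and drying, the peak must hold its position and roughly 10 nm width without gaining absorption to the red. Her existing powder is usable only if it meets that standard too.

The isomer is also in doubt. Alcohol can favor the 311 nm form, so she should try an aprotic antisolvent. Refrigeration is no safeguard either, because dry 322 nm material can switch at 15 °C and return at 50 °C. She should specify temperatures for drying, storage and measurement, recheck absorption after every session, and confirm that sharp correlations fade by 10–20 Å.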